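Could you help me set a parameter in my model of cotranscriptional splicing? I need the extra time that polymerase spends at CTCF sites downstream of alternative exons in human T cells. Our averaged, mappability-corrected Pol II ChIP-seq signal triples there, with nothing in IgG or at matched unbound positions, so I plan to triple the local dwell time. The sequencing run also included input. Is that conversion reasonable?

Hold off, because chromatin recovery alone can triple coverage despite those controls. Profile the matched input at both site sets, calculate R = (CTCF-site ChIP/CTCF-site input)/(unbound ChIP/unbound input), and compare the four counts by Fisher's exact test, calibrated by shuffling site labels. If R is about one, these data justify no added delay. A larger R can still be artifactual, so exclude an input dip and seek a coincident sense-strand peak in nascent transcription before putting a pause in the model.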